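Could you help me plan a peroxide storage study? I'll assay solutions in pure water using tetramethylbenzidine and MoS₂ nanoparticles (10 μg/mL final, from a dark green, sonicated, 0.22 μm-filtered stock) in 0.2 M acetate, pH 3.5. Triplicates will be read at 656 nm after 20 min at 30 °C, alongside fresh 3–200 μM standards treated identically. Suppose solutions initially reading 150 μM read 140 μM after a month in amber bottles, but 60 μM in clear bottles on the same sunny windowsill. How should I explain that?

The first question is whether the signal represents peroxide. Dark green MoS₂ absorbs near 656 nm and may oxidise some tetramethylbenzidine using dissolved oxygen. However, samples and fresh standards receive the same particles for the same time, so this background falls into the calibration intercept. It could matter near 3 μM, but cannot create an 80 μM difference between bottles. Fresh standards also account for ageing of the catalyst.

The bottles might differ in more than light transmission, since heat and trace metals also decompose peroxide. Assuming first-order decay, the rate constants are roughly 0.07 per month in amber and 0.9 in clear bottles, a thirteenfold difference. Amber bottles should be at least as warm in sunshine, and similarly cleaned bottles of the same material are unlikely to differ that much catalytically. Peroxide absorbs the near ultraviolet passing through windows only weakly, but a month of exposure makes substantial loss plausible.

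The best explanation is therefore light-driven decomposition, ultimately to water and oxygen. Ultraviolet light splits the O–O bond, possibly assisted by trace-metal photochemistry, and amber glass blocks most of those wavelengths. The clear bottles lost about 60% of their peroxide, against about 7% in amber, a small loss that may be close to between-day assay variation. A foil-wrapped clear bottle alongside them would measure the dark contribution, and the practical recommendation is amber or dark storage.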